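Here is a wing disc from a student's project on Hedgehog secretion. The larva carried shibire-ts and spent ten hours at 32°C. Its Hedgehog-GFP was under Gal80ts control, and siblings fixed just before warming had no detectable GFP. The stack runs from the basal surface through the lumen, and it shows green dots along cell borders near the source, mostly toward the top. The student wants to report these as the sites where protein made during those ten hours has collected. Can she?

Yes, she can. Think about what would make us hesitate. When a disc has expressed Hedgehog-GFP for days before endocytosis stops, it already contains a gradient. Such discs build up signal on basal membranes, and that may reflect old protein moving around or simply more protein overall. You cannot read it as a map of recent synthesis.

But her siblings were dark before warming. The same temperature shift switched on the construct and stopped uptake, so there was no appreciable earlier pool of tagged protein. She has also imaged the entire depth, so the apical weighting does not come from her choice of focal plane. The straightforward reading holds, and she needs no further experiment to separate old from new.

She should carry on with the ordinary analysis. She sets detection thresholds on the uninduced siblings, checks the dots against cortical actin in side views, and measures their three-dimensional distances to the source, summarizing each disc separately. Her caption can say that newly made Hedgehog-GFP accumulated at these sites. How it travelled there remains a separate question.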